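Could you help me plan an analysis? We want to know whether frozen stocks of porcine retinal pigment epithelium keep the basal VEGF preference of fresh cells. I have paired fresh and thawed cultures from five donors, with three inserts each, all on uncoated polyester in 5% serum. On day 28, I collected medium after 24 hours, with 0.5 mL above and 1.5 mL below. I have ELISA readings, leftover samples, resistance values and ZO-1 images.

The ordinary basal:apical VEGF ratio will answer this. It becomes misleading when collections of a few hours are used to rank polarity across coatings, because polarized cells on coated inserts can read flat or reversed. That job calls for quantified localization of a membrane marker such as BEST1. Your membranes are all uncoated, and you have a full day's collection for a question about secretion, so proceed as usual.

1. Check that the readings fall within the standard curve, and rerun any that do not at a suitable dilution. Assay unused medium containing the same serum, subtract its background, and account for dilutions.

2. Convert concentrations to amounts. Multiply each apical concentration by 0.5 mL and each basal concentration by 1.5 mL. This step matters most, because equal concentrations in your chambers mean three times as much VEGF below as above.

3. Divide the basal amount by the apical amount for each insert. A value above one indicates a basal preference.

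4. Review resistance and ZO-1 for signs of broken monolayers, since leaks let the compartments mix. Keep resistance as a continuous measure. Porcine values scatter widely, and a cutoff of 200 Ω·cm² would discard many ordinary cultures.

5. Take the logarithm of each ratio and average the three inserts within each donor and condition. This leaves five independent pairs.

6. Subtract fresh from thawed for each donor. Calculate the mean difference and its 95% confidence interval, then back-transform to a fold change. A wide interval leaves the effect of freezing unresolved, even if it includes no change.

7. Plot the paired ratios and report the amounts in both chambers, since total output can fall while direction stays the same.

If the thawed ratios are consistently above one, you can report that the stocks retain their basal VEGF preference.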